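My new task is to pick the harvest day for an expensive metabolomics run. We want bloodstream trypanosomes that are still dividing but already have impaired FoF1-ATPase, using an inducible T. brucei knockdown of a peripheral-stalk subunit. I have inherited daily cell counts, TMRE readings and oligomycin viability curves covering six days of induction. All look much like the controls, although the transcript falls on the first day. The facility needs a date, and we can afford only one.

A wrong date would mean profiling cells whose old complexes are still working. The transcript cannot settle that, and surplus enzyme keeps counts and TMRE steady. Nor can I trust the flat oligomycin series, since a strong knockdown might give just a two- or threefold change.

Squeezing the substrate supply should be more revealing. Carboxyatractyloside inhibits the ADP/ATP carrier, and ATPase-depleted cells can respond at a tenth of the usual dose or less. That rests on little evidence, so I will verify it beside oligomycin on a viable OSCP line, also establishing whether millimolar doses dissolve.

Then I will stagger inductions around day four. Each culture gets ten threefold dilutions beside uninduced cells, with its own untreated wells and a resazurin readout. I will divide the uninduced EC50 by the induced EC50 and look for ratios outside the parental log-ratio spread.

Depletion continues during drug exposure, and the ratio cannot tell me how much complex remains. I will therefore book only after checking the promising days by native immunoblot, carrier immunoblot and safranin O in permeabilized cells.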